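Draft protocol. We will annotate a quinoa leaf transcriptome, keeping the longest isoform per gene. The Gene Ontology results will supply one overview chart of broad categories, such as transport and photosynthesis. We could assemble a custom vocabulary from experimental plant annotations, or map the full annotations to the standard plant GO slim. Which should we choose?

Comments. Either choice limits what can be reported, and a fixed limit can hide real but atypical cases. In extract binding screens, for instance, true binders can miss the hit cutoff, probably because of background from other proteins.

For such a limit to mislead, it must discard something the question needs. That happens when detailed plant terms are deleted for sitting beneath animal-centred ancestors, which is why fine-grained work needs a vocabulary built upward from plant evidence.

Your only output is a chart of broad categories. A slim, which gathers detailed terms under a few general headings, suffices for that, so take the usual route.

1. Map the annotations to the plant slim.
2. Count each gene once within each category it reaches.
3. Draw the chart, stating the release and that categories overlap.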